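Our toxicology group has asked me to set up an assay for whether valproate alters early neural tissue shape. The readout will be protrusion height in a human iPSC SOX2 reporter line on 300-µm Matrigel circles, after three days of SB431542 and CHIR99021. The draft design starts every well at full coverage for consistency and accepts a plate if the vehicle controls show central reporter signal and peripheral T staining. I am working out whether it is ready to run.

My controls have to protrude before I can measure any drug effect. Starting from full circles would mostly give domes, and the acceptance rule would miss that because domes usually pattern correctly too.

I will instead begin induction with circles at least about half covered but still showing gaps, matching coverage across treatments. Plates will pass only if confocal side views show control protrusions rising from flat bases. Since the evidence comes mainly from one line, I will first check our reporter at roughly 50%, 70%, 90% and full coverage.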